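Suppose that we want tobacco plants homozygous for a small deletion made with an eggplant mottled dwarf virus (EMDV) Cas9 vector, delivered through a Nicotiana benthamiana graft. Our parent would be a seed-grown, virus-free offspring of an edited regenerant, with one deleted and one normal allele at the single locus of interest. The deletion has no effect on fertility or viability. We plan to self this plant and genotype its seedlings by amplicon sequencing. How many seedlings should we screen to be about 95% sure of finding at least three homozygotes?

Screen 24 seedlings, using the ordinary Mendelian expectation of one in four.

The right estimate depends on how the plants come about. When EMDV delivers Cas9, an infected leaf is a mixture of edited and unedited cells, and shoots cultured from it are edited at only about half the leaf frequency. At that stage, you make tobacco the rootstock to get more leaf editing, and regenerate at least twice as many shoots as the leaf reading suggests. Even then, a chimeric regenerant can fail to pass on its edit.

This parent, however, grew from a seed. It inherited the deletion and carries it throughout its tissues, including those that make pollen and eggs. No vector has to cross a graft, and no shoot has to regenerate, so the calculation follows from meiosis alone.

1. Half the eggs and half the pollen grains carry the deletion.
2. A seedling is homozygous when it receives the deletion from both, which has probability 1/2 × 1/2 = 1/4.
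3. Seedlings arise from separate fertilizations, so the number of homozygotes among n seedlings is binomial, with mean n/4.
4. Twelve seedlings would give three on average, but would often give fewer. To allow for chance, calculate the probability of finding zero, one or two: 0.75^n + n × 0.25 × 0.75^(n−1) + [n(n−1)/2] × 0.25² × 0.75^(n−2).
5. For n = 24, those terms are about 0.001, 0.008 and 0.031, which sum to 0.04. The chance of at least three homozygotes is therefore about 96%.

Halving the expected fraction would charge these seedlings for a tissue culture step that they never pass through. Self the parent, sow enough seed to allow for normal germination losses, genotype 24 seedlings, and keep those with the deletion on both alleles.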